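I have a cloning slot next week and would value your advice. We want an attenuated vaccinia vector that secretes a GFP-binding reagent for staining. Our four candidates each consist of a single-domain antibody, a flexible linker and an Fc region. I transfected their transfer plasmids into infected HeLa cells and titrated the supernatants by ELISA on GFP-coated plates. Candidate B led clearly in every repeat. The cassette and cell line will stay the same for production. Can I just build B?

Yes, build B. The case that calls for a parallel build involves surfactant protein D scaffolds containing collagen repeats. These can top a plasmid screen, then express poorly as recombinants and lose to a collagen-free design. Your candidates contain only antibody domains and a linker, with no collagen segment. Experience with antibody constructs, though limited, supports using the screen in the normal way.

1. Generate the B recombinant, plaque-purify it and confirm the insert by sequencing.
2. Titre the stock and check that it grows like the empty vector.
3. Infect HeLa cells at your intended production multiplicity, and collect the medium at the planned time.
4. Run an ELISA dilution series next to your saved screening sample, reading both at the same absorbance below the plateau.
5. Confirm a band of the expected size on a reducing anti-Fc blot, then try the reagent in your staining protocol.

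These are the routine checks for any new recombinant. Once B passes them, bank it. The other three candidates can remain as plasmids.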